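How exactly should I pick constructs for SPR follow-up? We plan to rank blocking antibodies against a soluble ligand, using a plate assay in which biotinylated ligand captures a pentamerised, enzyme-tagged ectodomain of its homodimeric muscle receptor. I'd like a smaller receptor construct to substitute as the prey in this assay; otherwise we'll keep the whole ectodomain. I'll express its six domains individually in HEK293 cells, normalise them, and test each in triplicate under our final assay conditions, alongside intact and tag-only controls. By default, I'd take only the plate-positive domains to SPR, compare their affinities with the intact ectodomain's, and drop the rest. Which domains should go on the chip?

We want a smaller prey that works in this particular plate assay, so let us see what could happen to each domain on its way to a signal. Cut from its neighbours, it may misfold or be poorly secreted. Normalising the tag corrects for amount but does not establish folding. The binding site might also span adjacent domains, or need the two receptor subunits arranged in a way that the pentamer cannot reproduce. A domain that really contacts ligand could therefore read negative.

On the plate, biotinylation or immobilisation could hide the binding surface, but the intact control shows whether the ligand remains usable. Washing could remove a weak binder despite pentamer avidity. Sticking through the tag could give a false positive, which the tag-only control addresses, while triplicates expose stray wells.

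Do those possible false negatives justify putting all six on the chip? They would matter if we were mapping the binding site. Here, though, we are testing the intended prey format under the final conditions. Even if SPR detected binding by a negative domain, that construct would still fail as our prey, and we already have the whole ectodomain to fall back on.

A positive domain raises a different concern. Avidity may conceal the loss of part of the binding surface, and a weaker prey could change how readily antibodies block. The planned affinity comparison addresses this, provided we avoid carrying the same avidity into SPR. We should use monovalent versions of the domains and a comparable measurement for the intact ectodomain.

Dropping the negatives thus carries little risk of losing a usable reagent. We take only domains reproducibly above tag-only background to SPR, alongside the intact ectodomain, and choose one with a good plate signal and comparable affinity. If none qualifies, we keep the whole ectodomain.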